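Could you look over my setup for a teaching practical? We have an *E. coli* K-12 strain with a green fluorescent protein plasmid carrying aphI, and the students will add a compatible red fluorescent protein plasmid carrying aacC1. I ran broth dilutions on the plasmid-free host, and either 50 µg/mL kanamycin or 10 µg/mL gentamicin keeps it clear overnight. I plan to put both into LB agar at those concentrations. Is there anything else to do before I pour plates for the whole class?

Measure gentamicin susceptibility in the green strain before you pour. That is the strain your plates must stop, and its resident marker may give it protection that the empty host lacks.

In *Borrelia burgdorferi*, the PflgB-aphI cassette can lift the gentamicin minimum inhibitory concentration (MIC) about fourfold. This lets untransformed cells grow at the standard 40 µg/mL and calls for at least 80. The mechanism is unconfirmed, and your strain may behave differently, so determine your own dose as follows.

1. Grow the green parent, the empty host, and the host carrying only the red plasmid.
2. Prepare twofold gentamicin dilutions in LB for final concentrations of 0.625 to 160 µg/mL. Use at least duplicate wells, with drug-free and uninoculated controls.
3. Mix 100 µL of double-strength drug with 100 µL of culture at about one million cells/mL.
4. Incubate at 37°C for 16 to 20 hours. Record each strain's MIC as the lowest concentration without visible growth.
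5. Choose a dose at or above the green parent's MIC and well below the red strain's. Twice the parent's MIC is a reasonable but unvalidated margin. If 10 µg/mL already provides that margin, keep it. Leave kanamycin at 50 µg/mL. If the two MICs are too close, change one marker.
6. Pour a small batch with both drugs, because broth results may not hold on agar with a heavy inoculum. Plate a real transformation and a no-DNA sample at the density the students will use, and incubate both for the full class schedule. If the no-DNA plate shows background growth, raise the gentamicin and repeat.
7. Restreak several candidates beside the green parent at the chosen dose, and confirm the red construct by PCR. Do the same for any colonies previously picked at a lower dose.

Pour the full batch once transformants grow and the parent does not, and include a no-DNA plate in the practical itself.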